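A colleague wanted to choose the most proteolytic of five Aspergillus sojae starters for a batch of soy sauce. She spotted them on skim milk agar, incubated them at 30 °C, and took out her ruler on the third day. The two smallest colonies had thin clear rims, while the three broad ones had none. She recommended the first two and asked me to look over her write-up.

A visible halo is only the part of the cleared agar that the colony has not yet covered. Her broad colonies may have secreted plenty and grown over the evidence, so the recommendation is premature. An earlier reading may be no better, because little enzyme will have accumulated.

I would repeat the test with a cold hold, which stops the mould while secreted protease keeps diffusing and digesting. She should spot about 1,000 conidia on replicate plates of equal depth and identical, nitrate-free composition. After 3 days at 30 °C, she should mark the edges and keep the plates at 4 °C for 7 days, protected from drying. She can then report colony diameter C, clearing diameter H, and halo width, (H − C)/2.

These timings are borrowed from A. oryzae and have limited support. Pilot photographs should show that her colonies stay at their marks, a known producer clears beyond its edge, and blank agar remains opaque. Before choosing a starter, she should assay supernatants at her fermentation's pH and temperature.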